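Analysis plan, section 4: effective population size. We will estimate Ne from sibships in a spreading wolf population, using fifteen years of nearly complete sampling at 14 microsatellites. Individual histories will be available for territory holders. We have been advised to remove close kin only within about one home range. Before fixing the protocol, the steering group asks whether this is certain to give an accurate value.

Local removal gives estimates close to demographic Ne in densely sampled, expanding wolves. That does not guarantee a match in every population, but ours is of the same kind and we will adopt it. Wider removal offers no extra safety: moving from 10 to 25 km depresses the estimate by roughly 40%.

We will analyse three five-year cohorts. Simulated families will determine the first-degree relatedness cutoff, with 0.45 as the initial value. One member of each qualifying pair sampled within 10 km will be excluded before running COLONY with full likelihood and monogamy.

For each period's end we will calculate Ne = (kN − 1)/(k − 1 + V/k), where N is the number of territorial adults and k and V are the mean and variance of lifetime offspring establishing territories. A clear mismatch will trigger a comparison of 25 km removal with repeated random thinning of the 10 km set to equal size, separating sample size from the choice of animals. We expect close agreement, and will then submit the 10 km estimates as our primary results.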